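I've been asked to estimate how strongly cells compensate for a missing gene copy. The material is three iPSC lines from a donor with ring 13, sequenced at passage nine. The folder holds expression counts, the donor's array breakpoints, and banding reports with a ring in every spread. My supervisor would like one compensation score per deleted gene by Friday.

Each score compares expression with copy number, so where is my copy number coming from? So far it comes from the donor, and that won't do. A ring can break and lose much of its content in iPSCs while still looking like a ring in every spread. Cells can also discard it and duplicate the intact 13, which I would mistake for perfect compensation.

My first job is therefore to find pellets from the passage-nine harvest and order a SNP array for each line. One clone can't vouch for another. I'll turn segment log2 ratios into mean copies using C = 2 × 2^L, checking noise and compression on known regions. Only genes consistent with one copy get scored as hemizygous. I'll set aside intermediate segments and gains, and check for two copies with chromosome-wide loss of heterozygosity.

If nobody saved pellets, Friday's scores are provisional. Allelic imbalance at donor-heterozygous SNPs might expose changes, though that fallback is unvalidated. I won't infer copies from expression levels, because the scores would then be circular.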